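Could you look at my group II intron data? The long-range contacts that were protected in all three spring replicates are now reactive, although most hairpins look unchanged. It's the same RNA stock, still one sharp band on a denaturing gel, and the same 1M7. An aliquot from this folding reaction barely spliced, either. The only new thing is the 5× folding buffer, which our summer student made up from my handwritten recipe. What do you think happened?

My best bet is that the new buffer has too little magnesium, or none. Hairpins form in monovalent salt alone, whereas group II tertiary contacts and splicing both need magnesium, and your sharp band argues against degradation.

The student may have misread a digit or treated your final concentrations as the 5× values, leaving everything fivefold too dilute. Weighing magnesium chloride hexahydrate using the anhydrous formula weight would also give just under half the intended amount. Less likely are low or incorrect monovalent salt, excess EDTA, or an unadjusted pH.

Ask to see the calculations and bottles, and check the pH. Then run splicing reactions with the spring buffer (or one you make yourself), the new buffer, and the new buffer supplemented with your full intended magnesium concentration before folding. Rescue by magnesium essentially settles it. If only your own buffer works, suspect the salt or pH and discard the new batch. If none works, check the heat block temperature and water, then titrate magnesium from about 5 to 100 mM using fresh stocks.

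Hold off on more 1M7 probing until splicing is back, and type up the recipe with both 1× and 5× concentrations and the stock volumes. Keep this dataset, too: if low magnesium is confirmed, it is a useful comparison for identifying which protections depend on tertiary folding.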